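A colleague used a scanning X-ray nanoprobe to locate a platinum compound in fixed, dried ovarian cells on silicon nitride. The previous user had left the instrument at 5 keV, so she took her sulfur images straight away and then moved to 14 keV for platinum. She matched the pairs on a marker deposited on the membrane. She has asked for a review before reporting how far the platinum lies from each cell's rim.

Those distances could be too large. A 5 keV scan can shrink a cell even after it has been fixed and dried, pulling platinum at the rim inside the previously recorded outline. Matching a membrane marker leaves that deformation uncorrected. She should repeat the measurement on fresh cells, taking platinum at 14 keV first and sulfur last, with the briefest useful dwell. Because the effect has appeared in some labs and not in others, she should also measure the cells in photographs taken before and after exposure.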